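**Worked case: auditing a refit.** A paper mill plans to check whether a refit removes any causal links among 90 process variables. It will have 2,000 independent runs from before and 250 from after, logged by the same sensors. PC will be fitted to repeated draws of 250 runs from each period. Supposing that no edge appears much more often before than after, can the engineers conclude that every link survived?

The claim rests on finding nothing in a dataset that has been deliberately thinned. Smaller samples recover real relationships less often, and a relationship that is rarely recovered cannot show a large drop.

A removed link exists only in the earlier runs, of which each fit receives an eighth. Its frequency could therefore be low in both periods, and the mill would wrongly declare the process unchanged. Thinning does suppress false alarms from weak shared links, but usually at a greater cost in true ones.

The conclusion is therefore unsupported. To find removed links, bootstrap the earlier runs at 2,000 and the later at 250, and rank by earlier minus later frequency. Choose a cutoff from simulated networks at those sizes, since weak shared links can still score highly. Keep draws of 250 earlier runs, without replacement, for finding links that the refit created, ranked by later minus subsampled earlier frequency.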